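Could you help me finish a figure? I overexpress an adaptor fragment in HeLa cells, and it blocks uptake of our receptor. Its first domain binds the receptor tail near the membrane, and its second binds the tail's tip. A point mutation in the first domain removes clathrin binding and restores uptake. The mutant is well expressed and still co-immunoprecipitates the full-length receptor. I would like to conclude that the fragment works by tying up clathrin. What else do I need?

Concluding that now could credit clathrin with an effect caused by losing a receptor contact. The tip alone may sustain your pull-down even if the mutation has destroyed binding near the membrane.

Start by making two receptors, each lacking one binding region. Co-immunoprecipitate each, alongside full-length receptor, with the wild-type and mutant fragments, checking that inputs are comparable. Use the exact fragments from your uptake assay, since an isolated domain may tolerate the mutation differently. The receptor without its tip is the deciding sample. If wild type binds it and the mutant does not, write that clathrin binding and one receptor contact were both lost, and that either or both may be required. If each contact survives, your data support a role for clathrin binding.

Next, disable the fragment's tip-binding site and measure uptake. Continued inhibition would mean that this contact is dispensable, although it would not prove sequestration. Then measure binding and inhibition for shorter fragments. One that inhibits without binding clathrin would argue against simple clathrin titration.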